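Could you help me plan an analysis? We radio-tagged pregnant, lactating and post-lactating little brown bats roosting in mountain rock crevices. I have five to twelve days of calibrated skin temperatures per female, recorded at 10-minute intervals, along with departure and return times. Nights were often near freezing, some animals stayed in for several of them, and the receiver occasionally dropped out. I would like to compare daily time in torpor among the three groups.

Your comparison depends most on finding a truly warm reference for each female. Her most common temperature may be a torpid one, and her skin may still read cold just before she flies. Either reference would lower her cutoff and erase real torpor. Post-lactating females are especially vulnerable, so the error could distort your group differences.

1. Combine all valid readings from each female's tracking period. Do not work day by day, since some days may have no warm spell.

2. Set her cutoff at the 80th percentile minus 3°C. For example, 34.5°C gives 31.5°C.

3. Plot both values over her trace, and compare cutoffs among groups. The percentile must lie among clearly warm readings, which requires her to be warm for more than roughly a fifth of the record. Cutoffs in the twenties or long cold periods labelled normal mean the rule has failed.

4. Mark torpor wherever at least two successive readings are under the cutoff.

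5. Let each day run from her final return until her next emergence, or from midnight to midnight when she stays in. Drop days with over 60 minutes missing.

6. Add up each day's bout minutes, and note the minimum skin temperature, which needs no cutoff.

7. Keep females that failed the check, but label their durations as lower bounds. No percentile will help one that never read warm.

8. Compare the groups, allowing for repeated days from each female. Repeat with a higher percentile, with different margins, and without the flagged animals. See whether the minima support the same differences.

The safeguards in the last two steps are sensible but untested, and the percentile and margin are practical choices without physiological validation. Skin can be as much as 6°C from core temperature, so a firmer threshold would require simultaneous core or metabolic measurements.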